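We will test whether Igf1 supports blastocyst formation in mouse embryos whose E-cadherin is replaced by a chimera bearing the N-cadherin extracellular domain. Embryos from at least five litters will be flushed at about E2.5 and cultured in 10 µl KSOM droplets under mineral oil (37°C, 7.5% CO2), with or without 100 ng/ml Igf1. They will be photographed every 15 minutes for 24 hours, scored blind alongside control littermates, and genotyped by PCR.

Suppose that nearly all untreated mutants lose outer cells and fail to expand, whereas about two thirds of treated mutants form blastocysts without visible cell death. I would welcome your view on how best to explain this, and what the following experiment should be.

Your films chiefly report whether the outer cells stay in place and build a sealed epithelium that pumps fluid. If Igf1 did nothing useful, treated mutants should shed cells and fail alongside untreated ones. A general increase in pumping would hardly expand an embryo whose outer layer was disintegrating, and maternal E-cadherin should be comparable in both groups.

Could Igf1 merely postpone death beyond 24 hours? Later death is possible, but to explain away this result the treatment would have to hold embryos short of the stage at which they fail. Instead, two thirds pass that stage and form blastocysts while untreated mutants collapse. That is rescue of blastocyst formation, although it says nothing yet about implantation. Brightfield imaging could also miss scattered apoptosis, but not enough to account for an intact, expanding trophectoderm.

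The best explanation is that the chimera provides sufficient adhesion to build a blastocyst but fails to support a survival signal that normally depends on E-cadherin's extracellular domain, and that added Igf1 compensates. Weak Igf1r activation is the leading candidate, although Igf1 could instead be bypassing a separate defect. I would next stain wild types and treated and untreated mutants for phosphorylated and total Igf1r and cleaved caspase-3, before the untreated embryos disintegrate. Expect low receptor activation and increased apoptosis in mutants, both corrected by Igf1. In parallel, an Igf1r inhibitor should abolish the rescue and, if this is the normal survival pathway, reproduce the defect in wild types.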